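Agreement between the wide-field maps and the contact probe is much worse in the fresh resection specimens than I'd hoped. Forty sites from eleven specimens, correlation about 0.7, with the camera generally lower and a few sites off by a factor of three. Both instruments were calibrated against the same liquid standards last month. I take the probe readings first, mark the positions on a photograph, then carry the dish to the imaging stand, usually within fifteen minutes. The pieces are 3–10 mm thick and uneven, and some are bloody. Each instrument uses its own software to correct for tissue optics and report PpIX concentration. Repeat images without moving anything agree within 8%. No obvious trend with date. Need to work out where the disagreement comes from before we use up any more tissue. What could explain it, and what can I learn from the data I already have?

My best bet is that the two optical corrections disagree in real tissue, with position mismatch producing the worst outliers. Shared liquid standards won't test either, unless they covered realistic absorption and scattering.

Start by plotting the log camera/probe ratio against mean concentration, blood content and thickness, coloured by specimen. Do it for both corrected and uncorrected signals. A trend with blood, or worse agreement after correction, implicates the optical models. Probe pressure also squeezes out blood that the camera still sees.

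Next, move each camera region by a millimetre or two, matching its size to the probe footprint. If outliers sit on steep gradients, suspect registration or blurring of hot spots. Low values on slopes or edges suggest geometry, while offsets affecting whole specimens suggest working distance or handling. Your 8% repeatability tests none of these.

Bleaching could also lower the camera values, since it always goes second. Look for a decline across repeat images and any dependence on delay. A constant ratio would instead point to calibration.

If the shortfall is mainly at weak sites and the camera uses a filtered lamp, check its raw spectra. Leaked lamp light can make the background rise towards the red, so a fit that only lets it fall may underestimate PpIX. Refit with a line free to slope either way.

Before using more patient tissue, measure PpIX phantoms with varied blood content and height on both instruments. If those agree, try one blotted, covered specimen in the order camera, probe, camera, without moving the dish and with fiducials in view.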